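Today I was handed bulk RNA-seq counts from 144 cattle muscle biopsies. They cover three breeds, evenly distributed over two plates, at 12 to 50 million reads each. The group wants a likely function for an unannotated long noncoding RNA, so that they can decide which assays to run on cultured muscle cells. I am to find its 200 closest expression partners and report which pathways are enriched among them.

Ordinarily I would rank partners on log counts per million, but that assumes every gene scales proportionally with library size. A gene with log-log slope b keeps slope b−1 after scaling. My 200 partners could simply share a leftover slope, while real partners with opposing slopes drop out. The enrichment would then point to the wrong assays.

PCA will not settle this. I need each normalized gene's Spearman correlation with the log filtered raw total. If roughly 95% sit inside ±2/√144, about ±0.17, and my RNA shows no trend, scaling will do.

Failing that, I will use RUV-III on the log raw counts, Y. Each breed on each plate gives me two pseudo-samples, averaged from its three deepest and three shallowest libraries. I centre each pair and stack them, and their first k right singular vectors form α. Using housekeeping controls, with centred counts Yc and columns αc, I calculate W = Yc·αcᵀ(αc·αcᵀ)⁻¹ and rank partners from Y − Wα.

I will stop raising k once the dependence disappears, and check that breed differences and known muscle co-expression survive.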